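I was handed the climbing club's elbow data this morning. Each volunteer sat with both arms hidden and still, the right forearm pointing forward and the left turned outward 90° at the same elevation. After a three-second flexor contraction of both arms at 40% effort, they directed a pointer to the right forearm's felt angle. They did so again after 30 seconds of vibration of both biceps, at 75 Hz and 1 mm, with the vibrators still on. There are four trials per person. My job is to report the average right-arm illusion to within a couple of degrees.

With two vibrators running, I should consider whether the left arm has affected the answers. That happens when the forearms lie parallel in front of the body. Vibrating the other biceps then takes about 2–3° off the extension illusion, even though only one arm is being judged. The likely reason is that the brain partly relies on the difference between spindle signals from aligned arms.

Here, though, the left forearm was turned outward by 90°. The arms were not aligned, and in that posture the influence largely disappears. Anything left should be well inside the precision requested. The ordinary before-and-during subtraction is right, so I will go ahead with it.

1. I will express every pointer reading as an angle above horizontal, so that a forearm that feels more extended gets a lower value.

2. I will look over each person's baselines in trial order, as I would for any vibration data. The illusion can linger after the vibrator stops, and baselines that slide towards extension would suggest that the rests were too short. The contraction before each trial has already standardised spindle history.

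3. For each trial, I will subtract the vibrated judgement from its own baseline. A positive number means illusory extension.

4. I will average the four trials within each volunteer, since the volunteer is the independent unit.

5. I will report the mean of those averages with a 95% confidence interval. That is the mean plus or minus t times the standard deviation divided by the square root of n, where n is the number of volunteers and t has n − 1 degrees of freedom.

The methods paragraph will give both arm postures and the vibration settings. I have no reason to add a correction or ask for extra sessions, and I can report the result as the right arm's extension illusion.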